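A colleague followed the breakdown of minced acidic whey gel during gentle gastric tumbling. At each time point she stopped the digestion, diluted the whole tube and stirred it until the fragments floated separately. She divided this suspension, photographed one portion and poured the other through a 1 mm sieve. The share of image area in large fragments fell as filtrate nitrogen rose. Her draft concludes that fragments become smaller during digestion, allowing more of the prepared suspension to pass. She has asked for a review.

The conclusion is supported, and the analysis can go ahead as written. The deciding point is that she divided the sample after stirring it apart, so the camera and the sieve received the same separate fragments.

Acidic whey gel does invite a second look. Its mince can stick together during gentle tumbling. When such a digest goes directly onto a sieve while only the imaging sample is dispersed, the photographs miss the clumps and predict too much passage. That design calls for imaging the undisturbed digest first. Here no clumps remain at either measurement, and pictures of undisturbed material would describe objects her sieve never received.

The routine calculation is therefore appropriate. She should calibrate the images, measure each fragment's area and convert it using d = 2√(area/π). For every time point, she should sum the area of fragments above 1 mm and express it as a share of all particle area.

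Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Since only part of the suspension was sieved, the denominator must be scaled to that part. If she sieved half by mass from a well-mixed suspension, she uses half the starting gel nitrogen. The blank should go through the same dilution, rinses should be small and identical, and aliquots should be weighed promptly so that evaporation does not inflate the result.

She can then plot the oversized share and passage against time, showing the replicates and the digest pH. The curves should move in opposite directions, as she describes, though they need not sum to 100%. Projected area only approximates the amount of gel, and the filtrate includes dissolved protein that the camera cannot see.

Her draft already limits its claim to the prepared suspension, which is what she measured. No additional imaging is needed.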